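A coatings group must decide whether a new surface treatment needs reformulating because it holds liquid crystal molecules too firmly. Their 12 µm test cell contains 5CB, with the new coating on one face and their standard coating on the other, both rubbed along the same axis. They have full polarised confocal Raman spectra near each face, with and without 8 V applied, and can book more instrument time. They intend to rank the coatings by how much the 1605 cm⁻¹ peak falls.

**Question 1. What quantity should the decision rest on?**

It should rest on a normalised change. Switching alters the refractive index, which shifts and distorts the focal volume. The resulting signal change depends on depth and voltage, so raw ratios could condemn a coating merely for its position in the cell.

Take the 1605 cm⁻¹ intensity S and the polarisation-insensitive 625 cm⁻¹ intensity N from each spectrum. At each face, calculate R = (S_off/N_off)/(S_on/N_on). The raw ratio is R multiplied by the optical factor N_off/N_on.

**Question 2. How should they obtain trustworthy values?**

They should first rotate the laser polarisation on a uniformly aligned, untwisted cell. N must stay constant while S oscillates, since an orientation-dependent reference defeats the correction.

Next, they should measure through a thin coverslip with a small pinhole, such as 25 µm. To locate an interface, they can dope a companion cell's alignment layer with a marker. Roughly 1 mM [Fe(bipy)₃](BArF)₂ in 0.5 µm of PMMA gives a 1486 cm⁻¹ band with 532 nm excitation. Its maximum marks the interface, and an intensity change on switching reveals a focus change. The denominator remains the 5CB band, which shares the sampled volume.

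They then record both field states at each depth, polarised along the rubbing direction. Field-on spectra at 0° and 90° should coincide if the molecules align along the viewing axis.

**Question 3. What would justify reformulation?**

They need a difference in R that exceeds its uncertainty, including the reference band's noise. A gap that vanishes was optical and gives no grounds for reformulating. Before blaming a surviving gap on firmer anchoring, they should compare initial ordering using field-off S/N. Similar R values cannot exclude an anchored layer thinner than the depth resolution. Evidence for this correction comes from one material and cell design, so they should measure their own optical factor.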